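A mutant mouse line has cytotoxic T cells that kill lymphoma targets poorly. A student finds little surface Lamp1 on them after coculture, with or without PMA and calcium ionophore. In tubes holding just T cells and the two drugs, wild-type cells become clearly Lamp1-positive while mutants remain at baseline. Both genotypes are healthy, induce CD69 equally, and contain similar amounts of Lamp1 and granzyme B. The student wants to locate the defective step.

Investigate granule transport, docking and fusion next.

**Question 1. Which observation justifies going straight to the granules?**

The mutants fail to expose Lamp1 in tubes without targets, where wild-type cells respond clearly. Neither genotype has a target to hold there, so failed target attachment cannot account for the difference. The drugs bypass proximal TCR signalling, CD69 shows that the cells respond to stimulation, and normal Lamp1 stores argue against a simple shortage of the marker. The usual conclusion of a secretory defect is appropriate.

**Question 2. When would a lack of drug rescue have been misleading?**

It could have misled if the only drug-treated samples had contained targets, or if the mutants had responded normally to drugs alone. The drugs often cause only modest secretion, and the additional release against targets requires integrins. Defective adhesion or force transmission can then lower Lamp1 while sparing CD69 and centrosome polarisation, so contact must be tested first. Here, secretion fails independently of any target. Laboratories report mixed results on these responses, so the student should confirm the wild-type drugs-only response in each preparation.

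**Question 3. How should the student locate the block?**

First, label the granules in both genotypes and stimulate the cells under matched conditions, keeping unstimulated controls. Second, follow the centrosome and granules by live imaging during target recognition. Granules that fail to gather and reach the synapse suggest a delivery defect. Third, use total internal reflection fluorescence microscopy on an activating surface to watch granules near the membrane. Arrival without stable residence suggests defective docking. Fourth, use a pH-sensitive granule reporter to detect release. Granules that remain at the membrane without opening suggest defective priming or fusion. Finally, restore the wild-type gene and check that both the affected step and Lamp1 exposure recover.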